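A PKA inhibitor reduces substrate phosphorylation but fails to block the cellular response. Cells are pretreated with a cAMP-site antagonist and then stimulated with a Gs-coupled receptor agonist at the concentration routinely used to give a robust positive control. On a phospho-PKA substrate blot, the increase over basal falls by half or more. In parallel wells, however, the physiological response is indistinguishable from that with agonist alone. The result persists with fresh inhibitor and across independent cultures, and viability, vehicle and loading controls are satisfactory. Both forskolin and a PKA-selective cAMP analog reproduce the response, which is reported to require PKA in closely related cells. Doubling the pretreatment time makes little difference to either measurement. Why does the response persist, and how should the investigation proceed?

The likeliest explanation is that the response has more signaling reserve than the blot. The blot sums many substrates and PKA pools, whereas the response may need only one small, saturated pool. A strong agonist dose activates more PKA than the response needs, and the resulting cAMP competes with the antagonist, leaving enough activity for a full response. Longer pretreatment cannot overcome that competition.

Run an agonist concentration-response curve with and without inhibitor, measuring both phosphorylation and function. A rightward shift, with inhibition near the EC50, supports PKA dependence even if the maximum is unchanged. Plot response against phosphorylation too. One saturating curve for both conditions supports reserve, though a local PKA pool could make them diverge.

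Confirm with expressed PKI or catalytic subunit knockdown, as H89 is too nonselective. Pursue Epac or cAMP-independent signaling if the response survives near-complete PKA inhibition at submaximal agonist, checking a substrate relevant to the response because the bulk blot can miss a local PKA pool.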